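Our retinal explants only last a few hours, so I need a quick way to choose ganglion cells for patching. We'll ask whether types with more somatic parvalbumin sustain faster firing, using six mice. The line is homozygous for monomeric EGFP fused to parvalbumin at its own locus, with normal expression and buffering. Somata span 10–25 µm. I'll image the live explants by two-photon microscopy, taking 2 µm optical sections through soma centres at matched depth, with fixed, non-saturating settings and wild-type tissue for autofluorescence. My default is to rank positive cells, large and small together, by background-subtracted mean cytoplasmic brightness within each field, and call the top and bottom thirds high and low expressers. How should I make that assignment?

Let's start with what brightness stands for. EGFP is fused to parvalbumin on both alleles, so each parvalbumin molecule carries one fluorophore, and you know expression and buffering are normal. Fluorescence per unit volume should therefore track parvalbumin concentration, which is the quantity relevant to calcium buffering.

My first worry would be ranking large and small cells together. If you collected light through the whole soma, a 25 µm cell could look two and a half times brighter than a 10 µm cell at the same concentration. Since size goes with cell type and firing, that could manufacture your result. But your section is 2 µm thick and passes through the centre, so even the smallest soma is five times thicker than the section. Each pixel samples about the same volume in either cell, and taking the mean removes the dependence on area. Dividing by diameter would actually introduce a size bias.

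What about the edge of a small cell, where the cytoplasm lies? Four microns from the centre of a 10 µm sphere, the cell is still 6 µm thick, and lateral resolution is well under a micron. So blurring should mainly affect the boundary pixels. And because you measure cytoplasm, differences in how much of the soma the nucleus occupies don't enter the average directly.

Next I'd ask whether the optics could reorder the cells. Matched depth limits differences in scattering, fixed non-saturating settings preserve the brightness scale, and ranking within a field removes variation between explants. Wild-type tissue tells you whether a dim cell is really positive. The imaging could stimulate the retina, but high and low cells in a field get the same exposure.

The thirds are relative, of course, so a borderline cell might be labelled differently in a field with another mix of types. That should mostly blur the contrast, and dropping the middle third protects against swapping high and low. It also gives you a choice you can make quickly while the explant is healthy.

I'd keep your default. Rank positive cells of all sizes together by background-subtracted mean cytoplasmic brightness within each field, and patch the top and bottom thirds as your high and low expressers.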